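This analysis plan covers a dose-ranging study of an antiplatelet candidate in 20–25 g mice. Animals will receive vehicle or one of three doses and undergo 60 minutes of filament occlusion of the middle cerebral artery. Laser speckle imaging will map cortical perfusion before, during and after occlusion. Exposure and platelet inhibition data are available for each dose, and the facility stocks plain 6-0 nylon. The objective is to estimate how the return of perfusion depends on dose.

A dose response can be estimated only if vehicle animals retain a deficit that treatment can reduce. Plain nylon occludes chiefly by filling the vessel, and perfusion can rebound to above four-fifths of baseline on removal. All doses could then crowd against the same ceiling, whichever instrument measures flow. We will therefore use a collagen coating to activate platelets and promote persistent thrombosis.

1. Nylon will be cut to about 20 mm, heat-blunted, marked and disinfected. Coating comes last because heat and solvents may damage collagen.
2. Insertion ends will be dipped repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dried to a target of about 5 µg each.
3. Because dip count and coated length are not established, load will be calibrated on a microbalance as (coated dry mass − uncoated dry mass) / number of filaments. The procedure will then be fixed. Tips will be remeasured, filaments kept dry, and heparin avoided.
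4. Perfusion in a predefined cortical region will be calculated as 100 × speckle flow index / preocclusion index. It must fall below 20%, a Doppler threshold whose suitability we will verify on our imager. Recording will continue for 60 minutes after withdrawal.
5. A vehicle pilot will compare coated and plain filaments of matched diameter. We anticipate recovery to roughly one-third of baseline with coating, but the evidence is preliminary and cerebral thrombi have not been shown directly. Dosing will begin only once a sustained deficit is confirmed. Near-complete recovery will prompt checks of collagen activity and load, and excessive mortality will prompt a lower load.
6. Pilot variance will determine group sizes. Mice will be randomized, and a blinded analyst will model mean postwithdrawal perfusion against dose.
7. Failed occlusions and perforations will be excluded. Poor reflow is the outcome and will never justify exclusion by itself.
8. Perfusion gains will be checked against neurological scores and swelling-corrected infarct volume at 48 hours.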